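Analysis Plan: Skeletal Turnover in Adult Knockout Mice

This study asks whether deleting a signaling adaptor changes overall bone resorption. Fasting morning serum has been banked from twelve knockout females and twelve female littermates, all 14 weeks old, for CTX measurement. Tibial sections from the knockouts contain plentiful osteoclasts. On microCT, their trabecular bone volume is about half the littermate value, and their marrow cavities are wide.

Serum CTX will be the primary outcome. It can mislead in dense, osteoclast-rich skeletons, where an enlarged surface may hold many ineffective cells, and such lines require a resorption assay in culture. These knockouts have less bone than their littermates, so that concern does not apply.

We will average duplicate wells for each mouse, compare log-transformed concentrations with Welch's t-test, and report the geometric mean ratio with its 95% confidence interval. Higher CTX in the knockouts will be read as increased overall resorption.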